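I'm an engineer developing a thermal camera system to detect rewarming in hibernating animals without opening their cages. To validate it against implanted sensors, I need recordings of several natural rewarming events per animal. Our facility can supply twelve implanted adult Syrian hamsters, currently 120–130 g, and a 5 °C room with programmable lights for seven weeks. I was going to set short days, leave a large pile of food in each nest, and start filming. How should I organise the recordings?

The food pile is the thing to change. Hamsters do eat between bouts, but they hibernate facultatively, and with ample supplies you could film for three months before they start. A shortage introduced after acclimation should get them going in about one month. Underfeeding is acceptable for comparing two sensors, provided you state that the validation used restricted animals.

1. Ask for explicit ethical approval to restrict food in the cold, because a hamster that cannot rewarm may die. Settle with your vet how much weight loss, and how long a bout, will prompt warming and feeding.
2. From day 0 through day 20, cage them individually at 5 °C with eight hours of light, ordinary meals and constant water. Use this time to align the cameras. Resist starting early, since brown fat probably needs these weeks to develop enough for repeated rewarming.
3. Keep them between 115 and 135 g, as hibernation is often poor above 140 g. Roughly 8–10 g of food a day, tailored to the animal, helps hold weight.
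4. On day 21, take out stored food without destroying the nest and serve 10 g. Serve 5 g on day 22, then 3 g every day.
5. Try one food in a small pilot, following weight, onset and recovery from torpor. It is unclear whether the ration should be chow or sunflower kernels, and 3 g means about 11 or 17 kcal respectively.
6. Be filming well before day 31, when most should begin. That date comes from just one laboratory, so allow some slack.
7. Have the implants record at least every 90 minutes, and much faster for your comparison. Inspect five minutes of breathing daily during torpor, and get the vet at once if it is undetectable.

Tally animals that enter torpor separately from those that keep cycling, and validate only against unassisted rewarmings. Expect just a few each.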